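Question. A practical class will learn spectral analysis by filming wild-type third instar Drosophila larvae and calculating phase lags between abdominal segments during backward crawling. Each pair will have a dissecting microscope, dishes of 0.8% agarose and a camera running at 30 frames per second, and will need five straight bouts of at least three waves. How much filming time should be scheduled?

Model answer. The timetable depends on animals volunteering several consecutive cycles of an uncommon behaviour. When episodes are both rare and brief, longer observation mostly collects more fragments. These larvae spend under 1% of their time reversing and seldom exceed two waves, so a pair could film all afternoon and still fall short.

Schedule around induced crawling. A single filament of dental floss, tied around the thorax and left on, produces bouts of 3–10 backward waves, for unknown reasons. On limited evidence, their abdominal phase lags are not detectably different from those of the isolated nervous system. Tighten the loop until it indents without cutting, allow 30 seconds to acclimatize, and film for 1–2 minutes per larva. The success rate is undocumented, so pilot the tying beforehand and use the yield of straight bouts to set the number of larvae per pair.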